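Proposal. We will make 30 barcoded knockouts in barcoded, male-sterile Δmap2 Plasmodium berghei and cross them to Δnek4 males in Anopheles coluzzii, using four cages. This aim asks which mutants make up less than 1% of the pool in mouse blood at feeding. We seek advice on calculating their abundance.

Review. The background deletion is meant to remove one function, and such changes often damage others. Alanine substitutions intended to prevent a protein's phosphorylation, for example, can also weaken partner binding, probably by altering neighbouring contacts. Δmap2 raises a comparable concern: its barcode holds at 50% in blood but becomes lower and erratic in oocysts and sporozoites, which makes Δhap2 preferable for scoring those stages.

That distortion, however, requires development after fertilization. It may well occur in these cages, but it cannot change what was in the blood beforehand, which is all this aim asks. Keep the line and use the ordinary calculation. Sequence the blood at feeding, divide each target's reads by total target reads, and list those below 1%.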